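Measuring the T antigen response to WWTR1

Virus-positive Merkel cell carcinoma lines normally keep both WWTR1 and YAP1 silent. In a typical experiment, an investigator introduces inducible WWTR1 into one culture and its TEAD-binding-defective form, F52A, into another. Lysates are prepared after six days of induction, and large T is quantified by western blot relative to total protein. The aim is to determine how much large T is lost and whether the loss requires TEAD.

Measure both constructs against an induced GFP line made with the same vector. F52A can elevate large T while wild-type WWTR1 reduces it, so using the mutant lane as the reference magnifies the apparent loss.

Include uninduced lanes, calculate log2(induced/uninduced) for each line, and subtract the GFP value. Present the two resulting effects separately, with two-sided tests. A negative wild-type effect beside a zero or positive mutant effect supports TEAD dependence. Evidence for the F52A increase comes from a single cell line, so determine its magnitude in yours and confirm it by qPCR.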